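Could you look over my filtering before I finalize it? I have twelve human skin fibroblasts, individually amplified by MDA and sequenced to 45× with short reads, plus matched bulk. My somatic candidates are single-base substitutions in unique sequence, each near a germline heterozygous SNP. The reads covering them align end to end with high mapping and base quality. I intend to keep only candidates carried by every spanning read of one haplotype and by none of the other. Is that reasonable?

Yes, go ahead with the strict rule. It becomes costly when calling deletions, because a read crossing a breakpoint can be clipped or placed wrongly and be scored as reference. That is the reason to forgive one discordant read in deletion work. Your candidates are substitutions covered by unique, full-length alignments, so there is no junction to mishandle. A confident reference base on the mutant haplotype is real evidence of an amplification artifact. Phase each candidate, require full agreement, remove anything present in bulk, and apply your usual per-cell support cutoff.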